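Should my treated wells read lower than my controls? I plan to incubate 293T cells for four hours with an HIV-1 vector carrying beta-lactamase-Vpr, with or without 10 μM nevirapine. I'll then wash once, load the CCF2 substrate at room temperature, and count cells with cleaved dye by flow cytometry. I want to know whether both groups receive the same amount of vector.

Reading an assay just after washing off an inhibitor can mislead, because the blocked process may not have resumed. Following this nevirapine treatment, cDNA synthesis stays low for hours, so a DNA readout would understate delivery.

For that to affect your answer, though, the signal would have to depend on reverse transcription. Yours comes from an enzyme already packaged in the particles, which reaches the cytoplasm when they fuse. It cleaves the dye whether or not any DNA is made.

Synthesis may well remain stalled in your treated wells, but expect about the same percentage of positive cells in both groups. Wash once and compare them as planned.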